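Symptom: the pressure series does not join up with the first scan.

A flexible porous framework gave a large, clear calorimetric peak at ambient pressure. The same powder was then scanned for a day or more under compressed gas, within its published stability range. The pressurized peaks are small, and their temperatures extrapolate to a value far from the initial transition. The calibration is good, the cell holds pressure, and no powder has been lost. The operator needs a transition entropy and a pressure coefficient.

**Likely cause:** The two data sets describe different materials. Gas that reaches the pores can, within hours, displace the transition by tens of kelvin and inactivate much of the sample. Part converts to a dense polymorph, and trapped gas probably immobilizes more. Published collapse limits offer no assurance, because they depend on the medium.

**Remedy:** Steps 4 and 5 matter most.

1. Establish a baseline on unexposed stock with calorimetry and diffraction across the transition. Quantify what never transforms, and check particle size, since coarse crystals may be inactive from the start.
2. If you want the properties of the empty framework, restart with fresh powder in a non-penetrating fluid, such as silicone oil for ZIF-4.
3. If gas is required, hold fresh portions under it for progressively longer periods, rescanning each at ambient pressure until the results level off. Allow roughly a day or more.
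4. Relabel the used powder as a new material and locate its ambient transition again. Use a wide window, because the peak may be faint.
5. Collect quantitative diffraction on both sides of that transition. Calculate f = 1 − w(dense) − w(untransformed), using fractions of total mass. Report ΔS(total), which predicts the instrument signal, and ΔS(active) = ΔS(total)/f. The latter is a lower bound if any inactive material goes uncounted.
6. Present the pressure series alongside the post-exposure ambient scan, but leave that scan out of the dT/dp fit. Some gas probably escapes on decompression.
7. Check the slope against Δv/ΔS(active), where Δv is the specific volume change, and check isobaric heats against isothermal pressure sweeps. Shrinking heat with a steady slope points to accumulating inactive mass.

**Before reuse:** Measure again, since the loss can continue. Pumping is unlikely to undo the dense phase, and reactivation is untested. This behavior is known from one framework and one gas, so let step 3 decide whether it affects yours.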